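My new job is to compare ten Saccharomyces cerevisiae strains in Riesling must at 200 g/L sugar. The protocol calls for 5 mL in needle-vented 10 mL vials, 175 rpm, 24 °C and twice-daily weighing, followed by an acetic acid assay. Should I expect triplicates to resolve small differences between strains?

I notice that these are tiny cultures, both agitated and vented. Under those conditions stirring does two jobs: it suspends cells and it dissolves air. The second can introduce more variation than the first removes.

So I expect fast but rather scattered ferments, probably from oxygen uptake, and I could call different strains alike. Acetic acid is known to run lowish at this shaken fill, which would flatter them. Economising with 3 mL could instead send it and acetaldehyde far past wine levels, while mean CO2 curves still looked like a shaken bioreactor's.

I'll keep the 5 mL and propose standing the vials still, since that tends to repeat best. The evidence from other labs is divided, so I'll first compare still and shaken vials using four strains and six replicates, and keep whichever gives lower coefficients of variation for kinetics and metabolites.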